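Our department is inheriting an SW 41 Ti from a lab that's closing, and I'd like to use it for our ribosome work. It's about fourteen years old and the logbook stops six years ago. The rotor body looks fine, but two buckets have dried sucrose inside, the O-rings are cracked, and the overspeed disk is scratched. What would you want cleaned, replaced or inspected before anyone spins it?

I'd have Beckman inspect the rotor and all six buckets before anyone spins it. It may well be fine, but six undocumented years could hide a drop or heavy use. Give them the serial number and ask whether it needs derating or retiring. Before the lab closes, ask about accidents and copy any centrifuge records that could fill the gap.

Soak the sucrose out with warm water, then clean with diluted Solution 555 and a soft brush with no exposed metal. Rinse with deionized water and air-dry upside down, avoiding bleach and alkaline detergents. Under a bright light, check for pits and cracks, especially beneath the residue, and examine the cap threads, hangers and drive hole. Confirm that the buckets and caps are one matched set. Any crack, pitting or distortion keeps it out of service.

Replace all six O-rings and fit a new 41,000 rpm overspeed disk, or the appropriate lower one if it is derated. Use a film of silicone vacuum grease on the seals and Spinkote on the cap threads.

Once it passes, check that your centrifuge is approved for it and start a new logbook. Do a short run at about 10,000 rpm with all six buckets in their numbered positions, holding properly filled, balanced tubes, and check for leaks before going to working speed.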